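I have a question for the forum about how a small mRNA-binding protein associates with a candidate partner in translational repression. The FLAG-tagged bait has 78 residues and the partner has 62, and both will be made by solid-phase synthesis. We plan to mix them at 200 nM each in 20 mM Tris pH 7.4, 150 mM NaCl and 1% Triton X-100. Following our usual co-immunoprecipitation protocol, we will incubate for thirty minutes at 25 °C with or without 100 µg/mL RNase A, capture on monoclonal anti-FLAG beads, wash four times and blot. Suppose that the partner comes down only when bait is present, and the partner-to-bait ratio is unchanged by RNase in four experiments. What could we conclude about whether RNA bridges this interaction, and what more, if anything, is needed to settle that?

An unchanged signal after RNase usually suggests that RNA does not bridge an interaction, with the reservation that some RNA may have survived. RNase A cleaves after pyrimidines, so it spares poly(A), digests duplexes poorly at physiological salt and can miss a segment sheltered by protein. In a lysate, those possibilities would justify a digestion control or a second nuclease.

Each of them, however, requires RNA to be present. Both proteins here come from solid-phase synthesis and are mixed in Tris, salt and detergent. Neither has passed through a cell, so neither can carry the copurifying RNA that often accompanies recombinant RNA-binding proteins, and none is added.

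Could RNA enter by another route? The antibody is biologically produced, but a purified anti-FLAG monoclonal is not a credible source of enough RNA to bridge proteins supplied at 200 nM. Neither is stray contamination from handling. Anything introduced with the RNase would be absent from the untreated sample, which binds equally well.

Could the partner simply stick to the beads or antibody? Its absence from the pulldown without bait argues against that. Whether the synthetic proteins fold natively, or associate the same way in cells, is a separate question, and neither uncertainty supplies an RNA bridge in this tube. RNA might still strengthen or weaken the association during translational repression.

The supposed result would therefore show, with high confidence, that the two proteins associate without an RNA bridge under these conditions. That conclusion rests on the defined composition of the mixture, and the unchanged ratio is just what is expected when RNase has nothing to digest. No further experiment is needed to settle it.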